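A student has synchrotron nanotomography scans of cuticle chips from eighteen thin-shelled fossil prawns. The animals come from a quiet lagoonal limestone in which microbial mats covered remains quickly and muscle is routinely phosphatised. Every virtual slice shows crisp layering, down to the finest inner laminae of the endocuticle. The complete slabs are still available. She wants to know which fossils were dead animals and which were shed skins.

**1. How does a prawn fossil come to contain these layers?**

Either death or moulting can leave them. Shed prawn cuticle can retain even its fine inner laminae.

**2. Do the scans justify "probable carcass"?**

No. That inference comes from thick-shelled lobsters, and sharper imaging cannot rescue it. How often it fails in prawns is unknown, so layering alone means "indeterminate".

**3. What should she examine instead?**

She should search whole bodies for muscle, which identifies carcasses. Because these beds routinely preserve it, verified absence in well-exposed bodies identifies moults, especially when only the carapace is missing.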